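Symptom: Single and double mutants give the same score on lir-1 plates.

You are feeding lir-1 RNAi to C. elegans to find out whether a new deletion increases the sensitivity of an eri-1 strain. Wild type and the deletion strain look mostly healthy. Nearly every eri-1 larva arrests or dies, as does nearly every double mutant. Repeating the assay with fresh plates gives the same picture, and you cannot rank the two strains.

The healthy wild type is the clue. This clone is weak, so even eri-1 animals may only just pass the knockdown threshold for arrest. Losing about a third of the dose can take such a phenotype from almost complete to rare. A series of 100%, 50%, 25% and 10% may therefore miss the useful range in its first step.

1. Grow RNAi and empty-vector cultures and match their densities.

2. For each 1 mL of seeding mixture, use 1,000, 850, 750, 670 or 500 µL of RNAi culture and make up the rest with vector culture.

3. Test all five on eri-1, the more sensitive single mutant. Add the double if you have spare plates.

4. Take the strongest mixture that affects roughly 5–20% of eri-1 larvae. You are looking only for a rise, so there is no need to hunt for a half-maximal response.

5. If the response collapses between neighboring mixtures, try the double on the weaker one or test an intermediate. Go below 50% only if penetrance is still high there.

6. Score the double and both singles on one batch of plates, because small dose differences matter on a steep curve. If all are near zero or all near 100%, adjust the dose and repeat.

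7. Give every genotype vector-only plates. Avoid high temperatures, particularly with synMuv B mutants, many of which arrest in the heat without RNAi.

8. Confirm any increase with a second, inherently weak clone such as myo-2. A double that exceeds both singles supports separate pathways only if both alleles are null.

These ranges rest on thin evidence from a different clone, cel-1, and may move with strain or induction conditions, so do not skip the pilot. A potent clone that fully affects wild type still calls for a wide series.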